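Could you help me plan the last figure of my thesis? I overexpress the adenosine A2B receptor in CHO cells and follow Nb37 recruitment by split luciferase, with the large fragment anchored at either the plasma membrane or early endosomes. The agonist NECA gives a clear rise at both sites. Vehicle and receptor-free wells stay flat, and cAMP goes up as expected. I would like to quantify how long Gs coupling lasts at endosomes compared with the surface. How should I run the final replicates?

Run them with Gq/11 blocked, because your endosomal signal may be largely Gq/11-dependent. A2B activates both families, and Nb37 responds to both. In HEK293 cells, Gq/11 accounts for most of this receptor's endosomal Nb37 response. Neither your flat controls nor the cAMP rise rules that out.

1. For each location, split your cells between 1 µM YM-254890, which inhibits Gq/11, and matched 0.1% DMSO.
2. Incubate with luciferase substrate for 30 minutes at 37°C, and do not wash the drug out.
3. Collect 5 minutes of baseline, add NECA or vehicle within each group, and read for another 30 minutes.
4. Divide each well by its baseline average, then subtract the corresponding vehicle mean from the NECA mean.

Judge Gs duration from the YM-254890 curves. Subtracting these from the DMSO curves approximates the Gq/11 contribution, although crosstalk could distort it.

The evidence comes from HEK293 cells, so measure the share at both sites in your CHO line. A p63RhoGEF recruitment sensor can confirm that NECA activates Gq/11 and that your block works.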